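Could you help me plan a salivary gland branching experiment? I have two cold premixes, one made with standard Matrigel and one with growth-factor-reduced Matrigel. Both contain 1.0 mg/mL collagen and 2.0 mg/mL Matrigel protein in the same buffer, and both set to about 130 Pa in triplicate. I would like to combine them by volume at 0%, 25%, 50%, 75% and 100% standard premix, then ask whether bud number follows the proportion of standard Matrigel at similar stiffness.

Your straightforward mixing series is suitable. Equally stiff gels can give softer blends when one is dilute collagen and the other is pure Matrigel, because each network then dilutes the other. Your premixes share the same collagen and Matrigel protein concentrations, so every blend retains 1.0 and 2.0 mg/mL respectively. Neither network is thinned, and similar stiffness is a reasonable expectation.

1. Prepare both premixes fresh on ice, keeping the same lots throughout.

2. For each 400 µL gel, take 0, 100, 200, 300 or 400 µL of standard premix and make up the volume with the other. Mix gently to avoid bubbles.

3. Assign explants randomly, and set all gels for the same time at 37 °C.

4. Count buds at a fixed time point, blind to condition, and repeat on at least three independent days.

5. Model bud number against the fraction of standard premix, with day as a blocking factor. Report your two measured moduli, and interpret any trend as an effect of the Matrigel formulation.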